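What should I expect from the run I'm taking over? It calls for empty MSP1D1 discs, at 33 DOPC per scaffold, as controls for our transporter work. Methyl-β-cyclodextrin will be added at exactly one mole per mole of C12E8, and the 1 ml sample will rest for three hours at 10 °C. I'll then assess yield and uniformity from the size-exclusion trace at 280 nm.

Lipid stripping is the familiar fear with cyclodextrin, but that comes with an excess, and this dose is equimolar.

I'm more struck by the combination of near-immediate removal and a chilly incubation. Whenever self-assembly must keep step with the loss of a dispersing agent, slowing the assembly risks malformed products, however generous the wait afterwards.

The detergent will probably be captured before my lipid has had time to sort itself among the scaffolds. I expect a lower, broader, earlier peak than warm assembly would give, which could send me off adjusting a sound lipid ratio.

Although 10 °C is far above DOPC's transition, this method makes fewer, less uniform discs there, and I shouldn't trust three hours to fix that. I'll replace the long rest with 5 minutes of prewarming at 30 °C, one promptly mixed addition of cyclodextrin, and 15 more minutes at that temperature. Once the discs have formed, I'll cool them to 4 °C for centrifugation and the column.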